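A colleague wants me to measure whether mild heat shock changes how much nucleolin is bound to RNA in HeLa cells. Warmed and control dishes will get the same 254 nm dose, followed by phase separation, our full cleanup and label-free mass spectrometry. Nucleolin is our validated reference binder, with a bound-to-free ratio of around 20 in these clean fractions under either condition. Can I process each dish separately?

I'd be wary if this were a new candidate, since UV can raise a protein's interphase signal without any detectable RNA being attached. Then I'd want lithium chloride purification and an RNase-dependent shift before believing it. I'd also want a gel for a known binder with a bound-to-free ratio near 3, where changing free protein could still mislead me.

But nucleolin's binding is already validated, the fractions are clean, and its ratio is far above that cutoff in both conditions. At 20 to 1, free protein makes up only about a twentieth of the signal. With irradiation matched, the intensity is a reasonable measure of the bound pool.

So separate, label-free processing suits this job. I'll start replicate cultures with equal cell numbers, interleave the conditions during extraction and randomize the injection order. Saving input lysate lets me see whether total nucleolin changes as well. Then I'll compare normalized log intensities and report the heat-shock fold change with its confidence interval. I'm booking the instrument for the design as proposed.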